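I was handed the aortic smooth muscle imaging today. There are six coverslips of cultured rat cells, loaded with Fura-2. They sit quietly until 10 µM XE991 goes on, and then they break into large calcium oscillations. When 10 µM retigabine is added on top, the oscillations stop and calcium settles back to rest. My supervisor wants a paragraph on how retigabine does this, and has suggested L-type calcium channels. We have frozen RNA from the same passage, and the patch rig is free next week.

The usual argument would be that XE991 has removed the Kv7 current, so retigabine must be working elsewhere. Its flaw is that nobody here has measured the block. This dose takes out most of Kv7.4, which retigabine then barely rescues, but it leaves around half the current in channels containing Kv7.5. Retigabine can push that half past the starting level. Our large oscillations don't settle anything, since a partial loss of current can set cells firing.

So first I need to know which subunits we have. I'll run quantitative PCR on the frozen RNA and back it with immunostaining, without ranking subunits by the brightness of different antibodies. If Kv7.4 dominates, I expect little rescue, and Kv7.1 would offer none because retigabine doesn't activate it.

Next I'll estimate the unblocked fraction, u = 1/(1 + concentration/IC50). IC50 values of 1–5 µM for Kv7.1–7.4 leave a tenth to a third. Kv7.5, at about 60 µM, gives 0.86, though that tends to run high and I'd rather use measured inhibition. Then I'll multiply u by retigabine's fold enhancement at the relevant voltage. Anything approaching one makes rescue plausible, so half the current would only need doubling.

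The patching matters most. Labs disagree about this behavior, so I have to see it in our hands. I'll record in vehicle (Iv), XE991 (Ix) and both drugs (Ir), and calculate (Ir − Ix)/(Iv − Ix), where one is full rescue. Transfected Kv7.4 will be my sensitive comparison. If I also express Kv7.5, it may need Kv7.3 to give usable current.

Finally, I'll follow voltage and calcium together in intact cells. Rescue should bring repolarization as spiking stops, and should fade with deeper block. If retigabine still works once I've verified near-complete block, I'll pursue calcium channels. Even clear rescue won't exclude an additional action there.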